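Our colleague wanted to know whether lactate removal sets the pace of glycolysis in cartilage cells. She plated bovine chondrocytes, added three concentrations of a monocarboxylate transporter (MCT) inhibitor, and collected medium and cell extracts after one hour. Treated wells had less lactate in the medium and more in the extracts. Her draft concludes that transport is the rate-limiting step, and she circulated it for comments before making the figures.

The usual approach is to plot early output against dose, but this confuses a passing lag with a lasting limit. Efflux equals P × ([H⁺]in[lactate]in − [H⁺]out[lactate]out), where P is permeability, so accumulating lactate can restore export through the remaining transporters. Even a lasting fall is ambiguous, because lowering intracellular pH (pHi) by a tenth of a unit can cost about a fifth of glycolytic flux.

Compensation can be nearly complete in pancreatic cancer lines, but findings are mixed. Breast cancer and osteosarcoma lines can remain suppressed, and lactate itself slows mouse T-cell glycolysis. She should test her chondrocytes as follows.

1. Measure pHi at each dose with calibrated cSNARF1, favouring doses that leave it unchanged.

2. Load cells with 30 mM lactate for five minutes, then switch rapidly to lactate-free solution, with drug in both. Multiply the initial rate of pHi rise by intrinsic buffering capacity, obtained by stepwise ammonium removal. Divide by [H⁺]in[lactate]in to get P, taking internal lactate as 30 mM × 10^(pHi − loading pH). Repeat after prolonged treatment, when another isoform may have appeared.

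3. Sample output early and through about 16 hours, comparing slopes after any lag. Buffer strongly, match starting pH, buffering, volume and density, and record medium pH, since acidic medium lowers pHi.

4. Confirm accumulation through protein lactylation, because handling can wash lactate out. Validate this indirect marker with lactate-supplemented and galactose-fed cells, and test whether added L-lactate slows glycolysis.

5. Plot relative sustained flux against relative P. If pHi fell, vary medium pH without drug and see whether the resulting flux–pHi curve explains the loss.

That plot should decide her conclusion. A proportional decline at constant pHi would support the draft, whereas steady flux despite lower P would show compensation over the range she tested.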